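**Use alumina-coated nanopores when pulsing freshly spun cells**

In plasmid nanoelectroporation, it is natural to expect that centrifuging cells onto track-etched polycarbonate makes the surface chemistry irrelevant. It does not. When INS-1 832/13 beta cells are spun down and pulsed within minutes, bare and polyvinylpyrrolidone (PVP)-coated membranes deliver very little plasmid. Even fibronectin-coated membranes do about as poorly. A thin alumina coating improves delivery dramatically.

The gain comes from the alumina surface rather than from pore narrowing, since alumina-coated 300 nm pores also beat bare and PVP-coated 200 nm pores. Left to settle, the cells spread individually on alumina but clump within five hours on bare or PVP-coated membranes. Better early adhesion and a tighter seal over the pores may explain the gain, but this isn't established, and alumina could instead ease plasmid passage through the pores.

Deposit about 12 nm of alumina on PVP-coated membranes by atomic layer deposition at 90 °C. Use 200 nm nominal pores and about 0.6% porosity. Pores of 300 nm deliver more plasmid per transfected cell but transfect fewer cells and kill more, and lower porosities reach fewer cells. Spin the cells down at 200g for one minute and place the membrane on 0.2 mg/ml plasmid in Milli-Q water. With the electrodes 0.5 mm apart, apply two 40-second trains of 28 V, 200 µs pulses at 40 Hz.

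For greater immediate delivery, use alumina nanostraws 1 µm tall and coat the floor between them with alumina too. These outperform both alumina nanopores and straws on a polycarbonate floor, but leave the fewest cells at 48 hours. Cells detach after these straws deliver plasmid, but not after plasmid-free pulses. All three substrates leave fewer cells than an untreated culture has, so count cells as well as measuring the percentage that express the plasmid.

In INS-1 cells, alumina's advantage holds for nanopores with a 3.5 kbp plasmid and for nanostraw floors with a 6.1 kbp plasmid. It isn't established for other cell types or pulse settings, but alumina is the place to start in similar spin-and-pulse work. Fibronectin-coated polycarbonate remains reasonable in working protocols that culture cells on it for hours, but don't assume that waiting will rescue poor delivery.

In a new system, measure YOYO-1-labelled plasmid by flow cytometry immediately after pulsing, with an unpulsed control and your usual membrane alongside the alumina-coated one. Confirm expression and absolute cell count at 48 hours.

If you will pulse within minutes of spinning, coat the membrane with alumina rather than relying on centrifugation or fibronectin.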